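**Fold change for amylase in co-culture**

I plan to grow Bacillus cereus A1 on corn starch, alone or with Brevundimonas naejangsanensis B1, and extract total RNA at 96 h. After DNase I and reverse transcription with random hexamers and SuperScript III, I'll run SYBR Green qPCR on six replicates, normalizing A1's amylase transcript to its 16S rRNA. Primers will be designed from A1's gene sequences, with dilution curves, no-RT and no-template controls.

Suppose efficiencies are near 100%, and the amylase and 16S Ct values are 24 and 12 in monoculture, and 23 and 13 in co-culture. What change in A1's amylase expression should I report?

The usual calculation gives a ΔCt of 12 in monoculture and 10 in co-culture, so ΔΔCt is −2 and the apparent increase is fourfold. This requires the reference signal to come only from A1.

Co-culture RNA, however, also contains B1 ribosomal RNA, which random hexamers will copy. Because 16S is highly conserved, primers designed from A1's sequence may well amplify B1 unless deliberately placed at discriminating sites. Dilution curves, no-RT controls and no-template controls would not expose this.

Any B1 contribution inflates the reference in co-culture alone, understating induction. The corrected change is four divided by A1's share of the co-culture 16S signal. A 90% share gives about 4.4-fold, half gives eightfold, and a quarter gives 16-fold. The later 16S Ct in co-culture does not exclude cross-amplification, since it also depends on RNA input and recovery.

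Fourfold should therefore not yet be reported as A1's expression change. It is probably an underestimate, and the true value cannot be recovered from these Cts. Both primer pairs should be tested on B1-only cDNA. If only the 16S pair amplifies it, normalization should be repeated with A1-specific 16S primers or validated A1-specific reference genes. Fourfold stands if B1 contributes negligibly to both assays.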